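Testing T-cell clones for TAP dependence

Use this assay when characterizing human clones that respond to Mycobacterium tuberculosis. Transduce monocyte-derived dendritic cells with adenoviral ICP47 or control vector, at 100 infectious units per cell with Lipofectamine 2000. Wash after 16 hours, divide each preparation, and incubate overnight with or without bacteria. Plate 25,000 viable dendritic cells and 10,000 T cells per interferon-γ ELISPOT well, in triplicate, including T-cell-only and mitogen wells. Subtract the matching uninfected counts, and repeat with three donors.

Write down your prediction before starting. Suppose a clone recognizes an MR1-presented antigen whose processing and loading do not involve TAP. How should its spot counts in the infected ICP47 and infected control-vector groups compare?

ICP47 binds the cytosolic face of human TAP and blocks peptide transport into the endoplasmic reticulum, depriving classical class I molecules of their cargo. MR1 presents small microbial metabolites, and the antigen here is stipulated to be processed and loaded without TAP. The inhibitor therefore has no direct route to reducing its presentation.

One concern is that the vector might reach too few dendritic cells, or express too little ICP47, to block TAP. With 25,000 presenting cells per well, even an unblocked minority could sustain much of a TAP-dependent response. That matters when inferring independence for an unknown clone, but it cannot change this prediction, because a TAP-independent response should persist whether blockade is weak or complete.

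Adenovirus and Lipofectamine could also alter dendritic cell survival, maturation or bacterial uptake. Both groups receive the same vector dose and reagent, however, and equal numbers of viable cells are plated, while the matching uninfected wells account for vector-induced background. A difference would require a substantial effect specific to ICP47. Lower surface class I is its main consequence, and MR1 does not need peptide-loaded class I to reach the surface or engage the T-cell receptor.

The prediction is that background-subtracted spot counts will be clearly positive and approximately equal in the infected ICP47 and infected control-vector groups. The ratio should be near one within each donor, even if absolute counts differ between donors. To use that same pattern as evidence of TAP independence in an uncharacterized clone, a known TAP-dependent clone should show a marked reduction on the same dendritic cell preparations.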